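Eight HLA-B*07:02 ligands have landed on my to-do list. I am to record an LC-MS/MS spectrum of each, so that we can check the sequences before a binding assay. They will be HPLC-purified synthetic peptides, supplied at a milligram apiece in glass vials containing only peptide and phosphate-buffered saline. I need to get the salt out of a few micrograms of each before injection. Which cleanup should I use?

Most people would reach for a C18 tip. That choice causes trouble when immunopurified HLA peptides carry detergent or polymer, because C18 passes these on and they suppress peptide signal. Such samples need hydrophilic interaction cleanup on polyhydroxyethyl aspartamide.

My vials hold only purified peptide and salt, so there is nothing of that kind to carry over. Some loss on the tip would not matter either, since I have far more of each peptide than a spectrum requires. I will desalt all eight on C18 in the ordinary way and inject them.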